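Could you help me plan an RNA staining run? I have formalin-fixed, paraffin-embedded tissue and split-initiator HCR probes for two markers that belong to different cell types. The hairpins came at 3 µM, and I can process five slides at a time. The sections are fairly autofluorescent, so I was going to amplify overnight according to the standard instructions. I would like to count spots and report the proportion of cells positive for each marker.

Keep the overnight incubation, but start with 6 nM of each hairpin. The standard 60 nM can generate nonspecific signal over that time, probably through sticking or initiator-free polymerization, and inflate your positive fractions. A shorter reaction would weaken the true spots too.

1. Settle the concentration first, because the advantage of 6 nM comes from one group's optimization and its size is unmeasured. Take adjacent sections through the steps below at 6, 20 and 60 nM, each with a no-probe control. Include a section without hairpins to reveal autofluorescence. Select the lowest concentration that keeps known positive cells detectable.
2. Hybridize and wash off the probes as usual.
3. For five slides at 6 nM, put 1 µL of each of the four hairpins in its own tube. Heat at 95 °C for 90 seconds, then leave in the dark at room temperature for 30 minutes. Meanwhile, equilibrate the sections in amplification buffer.
4. Add the hairpins to 496 µL of amplification buffer. Apply 100 µL per slide, add coverslips, and incubate for 12 to 16 hours at room temperature, protected from light.
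5. Wash four times in 5× SSC with 0.1% Tween 20, for 5, 15, 15 and 5 minutes. Stain nuclei, quench autofluorescence and mount.
6. Image the nuclei, both markers and a channel containing no dye. Discard cells that are bright in that empty channel.
7. Expand the nuclear outlines and count the spots inside. Place each marker's cutoff at the upper tail of its count distribution, and verify it by eye.
8. Confirm that the markers seldom share a cell and that positive cells have the right shape. Apply the same cutoffs to the no-probe control to estimate false calls, then report your proportions.

If you later need absolute molecule counts, this condition is unvalidated, so also test digital HCR at 60 nM for 45 to 90 minutes. Wherever spots stay merged, report integrated intensity.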